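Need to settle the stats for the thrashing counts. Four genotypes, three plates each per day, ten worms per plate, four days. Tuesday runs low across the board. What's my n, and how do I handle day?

Use the plate as your unit, so n is 12 plates per genotype, from 120 worms across four independent days. Worms on one plate share an environment, so counting each as independent overstates your precision.

Average the ten worms on each plate and analyse the 48 means with day as a block. In R, that's lm(thrashes ~ genotype + factor(day)). Follow with Dunnett's comparisons if you're testing each genotype against one control, or Tukey's for all pairs, and report differences with 95% confidence intervals. A worm-level mixed model with a random effect for each plate gives essentially the same answer, and is handier if counts become uneven.

Keep Tuesday. Every genotype was tested that day, so the day term absorbs the shared drop without any normalising to wild type. If the drop looks proportional, analyse log plate means.

Plot the plate means coloured by day and check that genotype differences hold across days. If they vary appreciably, or each day's three plates were just split from one culture, use one mean per genotype per day in the same model, making n four.

For the plate analysis, your legend could read: "Points are means of ten worms; n = 12 plates per genotype over four days; ANOVA with day as a blocking factor."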